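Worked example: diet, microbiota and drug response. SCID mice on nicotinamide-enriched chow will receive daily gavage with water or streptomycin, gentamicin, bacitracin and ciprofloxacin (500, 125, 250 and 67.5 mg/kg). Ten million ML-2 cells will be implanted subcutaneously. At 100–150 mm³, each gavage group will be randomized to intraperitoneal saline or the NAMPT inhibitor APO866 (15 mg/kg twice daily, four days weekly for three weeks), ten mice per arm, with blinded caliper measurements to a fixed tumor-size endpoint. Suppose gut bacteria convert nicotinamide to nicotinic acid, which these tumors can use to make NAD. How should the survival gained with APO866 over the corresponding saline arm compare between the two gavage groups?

An ML-2 cell continually consumes NAD and rebuilds it from nicotinamide through NAMPT. After each APO866 injection, that route is inhibited and NAD declines over hours, with repeated doses eventually causing ATP loss and death. In a mouse gavaged with water, however, gut bacteria keep converting dietary nicotinamide to nicotinic acid. The tumor cell uses this through NAPRT, bypassing the block. Under the broad antibiotic cocktail, that supply should be greatly reduced by the time treatment begins. Surviving cells can recover during the three drug-free days, but daily gavage keeps the bypass suppressed for the next cycle.

The antibiotics might themselves alter tumor growth through food intake, innate immunity or absorbed ciprofloxacin. However, the other three agents are poorly absorbed, and each gavage group has its own saline arm, with randomization at the same tumor size. A change in baseline growth is therefore measured directly. Slower growth could stretch the days gained somewhat, but imitating the loss of a metabolic bypass would take a marked slowing, which would be evident in the saline arms.

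The cell also encounters extra nicotinamide, which might compete with APO866 and preserve NAD even without bacteria. To erase the contrast, this would have to sustain NAMPT activity through four consecutive days of twice-daily dosing with a very potent inhibitor. Partial protection between doses is plausible, but both groups receive the same chow, and nicotinamide still depends on the inhibited enzyme, whereas nicotinic acid avoids it entirely.

The survival gained with APO866 over saline should therefore be greater in the antibiotic group. Mice gavaged with water should gain little or no time because bacterial nicotinic acid rescues their tumors, while antibiotic-treated mice should take appreciably longer to reach the size endpoint, although they will not necessarily be cured.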